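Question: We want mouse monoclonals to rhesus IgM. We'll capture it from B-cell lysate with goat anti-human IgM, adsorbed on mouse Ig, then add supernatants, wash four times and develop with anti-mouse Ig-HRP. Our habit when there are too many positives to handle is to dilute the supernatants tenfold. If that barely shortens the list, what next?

Best answer: You are relying on a reagent that reaches across species, and it may reach further than you intend. Unwanted recognition can be as tight as the wanted kind, so dilution need not separate them.

A coat that takes human and rhesus IgM may also take your hybridomas' IgM, padding the list with irrelevant clones. This can happen in human IgM screens despite adsorption on mouse Ig, probably because that mostly IgG material spares anti-μ antibodies. A strong well may then signify only IgM secretion.

Check whether it applies to you by putting irrelevant mouse IgM on coated and uncoated wells without lysate. Colour confined to coated wells implicates the serum. Then rescreen with protein G-HRP, which misses IgM, alongside your current conjugate. Use F(ab')2 capture on those plates, as protein G binds intact goat IgG. Isotype the hits, and pursue first those that need lysate and score both ways.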